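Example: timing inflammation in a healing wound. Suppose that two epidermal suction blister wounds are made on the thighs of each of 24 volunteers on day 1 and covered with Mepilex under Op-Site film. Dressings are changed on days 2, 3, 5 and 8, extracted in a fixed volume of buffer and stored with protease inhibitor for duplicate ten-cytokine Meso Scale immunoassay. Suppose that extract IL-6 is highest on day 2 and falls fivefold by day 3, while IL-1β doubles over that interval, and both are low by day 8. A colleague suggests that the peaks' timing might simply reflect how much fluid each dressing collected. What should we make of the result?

I start with what the assay measures. With a fixed extraction volume, each reading reflects the amount of cytokine recovered from the dressing, which is roughly its concentration in wound fluid times the volume absorbed times the fraction recovered. Blister wounds weep most at first and dry as they resurface, so my colleague's mechanism is real.

Could it produce this pattern? The day 2 and day 3 dressings each cover about one day, and both cytokines are measured in the same extract. Any change in volume therefore multiplies both by the same factor. Explaining IL-6 would take a fivefold fall in fluid, while explaining IL-1β would take a doubling. The ratio of IL-1β to IL-6 rises tenfold, and volume cancels out of that ratio. It could still alter the size of each change. If fluid halved, IL-6 concentration would have fallen 2.5-fold and IL-1β risen fourfold. Even a fivefold drop, enough to flatten IL-6, would leave IL-1β rising later.

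I also wonder whether the foam retains one cytokine more than the other. It may, but a constant difference in recovery cancels when I compare days. Relative recovery would have to shift tenfold between identical dressings worn for the same time and processed alike, which seems unlikely.

Day 8 is where drying matters most. The wounds should be largely resurfaced by then, so low readings, even after three days of collection, tell me that little cytokine reaches the dressing. They say less about the tissue underneath.

I would read this as a real change in the wound's cytokine output, with IL-6 prominent early and IL-1β rising afterwards. Fluid volume alone cannot explain it. I would report amounts per dressing with their collection intervals, and show my colleague the tenfold shift in the within-extract ratio.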